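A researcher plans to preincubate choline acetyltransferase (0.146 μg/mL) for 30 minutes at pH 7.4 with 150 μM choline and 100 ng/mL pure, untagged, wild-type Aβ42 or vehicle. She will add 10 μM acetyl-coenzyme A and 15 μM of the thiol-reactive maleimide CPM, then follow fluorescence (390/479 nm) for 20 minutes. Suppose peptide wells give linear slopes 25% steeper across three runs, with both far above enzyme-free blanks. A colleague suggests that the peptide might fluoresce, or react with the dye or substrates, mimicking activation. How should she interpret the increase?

I first ask what a CPM assay takes for granted. It works on clean enzyme mixtures in which released coenzyme A is the only significant thiol and nothing else glows at the dye's wavelengths. Does adding this peptide break either condition?

Wild-type, untagged Aβ42 has no cysteine, and its methionine is a thioether that won't form the usual maleimide adduct. Its amines react only slowly at pH 7.4. It has no tryptophan, and its tyrosine isn't excited at 390 nm. Any steady fluorescence would in any case shift the baseline and leave the slope alone.

Then I check the amounts. At 100 ng/mL, the peptide is about 22 nM, against 15 μM dye and 10 μM acetyl-CoA. Even one adduct per peptide would be tiny beside the micromolar-scale product of a typical run. To sustain an extra 25% by attacking acetyl-CoA, it would probably need many turnovers, and I see no credible thioesterase chemistry for that.

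The method also assumes that equal enzyme additions leave equal amounts active. With only about 2 nM enzyme, could the peptide simply protect it from the plastic? It adds less protein by mass than the enzyme itself, and roughly a thousand times less than a usual carrier, so I think that unlikely to dominate. She would need a scrambled peptide comparison only to claim sequence specificity.

I would read the result as a real increase of about 25% in choline acetyltransferase activity with Aβ42 under these conditions. The colleague's artefacts don't plausibly explain it, although the slopes alone don't establish the mechanism of activation.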